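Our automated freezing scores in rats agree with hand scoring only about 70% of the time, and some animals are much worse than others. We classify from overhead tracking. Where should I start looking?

Start by overlaying the tracking and both scores on video from your three worst rats and one good one. The direction of the errors usually identifies the cause.

- If freezing is missed, suspect tracking jitter from poor contrast, shadows or a moving tether. Improve the lighting or masking, and set the threshold just above the noise during confirmed freezing.
- If freezing is overcalled, the centroid is probably missing grooming and sniffing. Use pixel change around the rat, or head keypoints.
- If errors cluster at bout edges, check synchronisation and apply the same minimum duration to both methods, typically one second.

Have a second person score those clips too, since human agreement sets your realistic ceiling. Validate changes on different rats, and add a side camera if overhead footage remains ambiguous.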